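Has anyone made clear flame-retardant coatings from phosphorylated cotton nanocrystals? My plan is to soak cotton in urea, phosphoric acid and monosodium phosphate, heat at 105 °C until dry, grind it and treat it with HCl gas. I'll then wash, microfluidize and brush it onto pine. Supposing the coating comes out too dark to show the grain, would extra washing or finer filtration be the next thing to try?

Notice that "until dry" tells you when the solvent has left, while you are also relying on that step to finish a reaction. When the reaction is slower than the drying, its ingredients remain in the solid and meet whatever you add next.

In your process, urea and its breakdown products would accompany the cotton into the HCl. They are probably why incompletely cured material turns black almost instantly, even at room temperature and even if it went in white. You could easily mistake that for dirt to be removed, but the change is irreversible, and cleanup would be wasted effort.

If the color appears at the gas step, start a fresh batch with a full cure, or better, do that from the outset. Keep it at 105 °C with ventilation for roughly two to three days, weighing as you go. Stop when the weight has almost leveled, a little above your starting dry solids minus the urea. Don't reject it for a faintly tan surface. Gas a spoonful first, and give the rest more oven time if it blackens.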